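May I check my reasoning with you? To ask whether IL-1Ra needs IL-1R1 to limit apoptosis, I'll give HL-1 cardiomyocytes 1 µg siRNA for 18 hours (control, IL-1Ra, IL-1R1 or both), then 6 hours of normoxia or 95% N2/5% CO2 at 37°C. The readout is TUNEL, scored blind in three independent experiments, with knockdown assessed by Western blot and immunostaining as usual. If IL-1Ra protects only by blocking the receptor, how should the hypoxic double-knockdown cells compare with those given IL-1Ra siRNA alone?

The reasoning is an epistasis test. If IL-1Ra acts only by keeping IL-1 off IL-1R1, losing the antagonist should increase receptor signalling and apoptosis, but that loss should no longer matter once the receptor is gone.

The main risk is incomplete receptor depletion. Eighteen hours is fairly short for existing protein to turn over, and cells can respond to IL-1 through few occupied receptors. A modest knockdown could therefore leave enough signalling to mimic receptor-independent protection. The planned Western blots and immunostaining should reveal a poor knockdown, provided they include the double-transfected cells. Residual receptor would weaken a rescue rather than create one, so it matters mainly if rescue fails. In that case, loss of an IL-1-induced NF-κB response would confirm functional depletion.

A second concern is whether these cultures supply any IL-1 for the antagonist to oppose, since there are no leukocytes. Stressed or dying cells can release IL-1α, however, and the design addresses this itself. Under the receptor-only hypothesis, an absence of ligand would make IL-1Ra knockdown harmless, so the comparison is informative whenever that knockdown increases hypoxic apoptosis.

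If IL-1Ra protects only by blocking the receptor, hypoxic double-knockdown cells should show fewer TUNEL-positive nuclei than cells given IL-1Ra siRNA alone, falling to about the level seen with IL-1R1 siRNA alone. That level may be at or below the hypoxic control, but need not reach the normoxic baseline, because hypoxia also kills through other routes. If the double knockdown instead remains as high as IL-1Ra knockdown alone despite effective receptor depletion, the result points to IL-1R1-independent protection, plausibly by intracellular IL-1Ra.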